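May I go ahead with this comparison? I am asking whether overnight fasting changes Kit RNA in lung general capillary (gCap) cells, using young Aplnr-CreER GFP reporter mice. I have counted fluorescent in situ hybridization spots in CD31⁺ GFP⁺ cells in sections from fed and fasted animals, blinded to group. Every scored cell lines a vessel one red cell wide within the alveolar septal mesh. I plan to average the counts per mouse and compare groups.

Yes, compare the per-mouse averages as planned. This driver causes trouble when labeled cells are pooled without regard to location, as in a bulk CD31⁺ GFP⁺ sort, because a few percent come from arteries and veins and can share capillary markers. You scored each cell in place within the alveolar capillary mesh, so those vessels do not contribute to your counts. Aerocytes, the other capillary cell type, are almost entirely unlabeled. Report the difference and its confidence interval as a gCap measurement, with the mouse as the unit of replication.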